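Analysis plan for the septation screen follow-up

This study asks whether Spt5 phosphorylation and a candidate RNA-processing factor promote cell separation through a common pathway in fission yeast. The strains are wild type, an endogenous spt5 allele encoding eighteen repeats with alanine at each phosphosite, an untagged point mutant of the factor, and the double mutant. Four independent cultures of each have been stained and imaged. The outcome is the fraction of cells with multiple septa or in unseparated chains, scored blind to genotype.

The natural first move is to compare the double mutant with the two singles, and that will be our primary analysis. It would be unsafe if the phosphosite allele had been built on a truncated array, because truncation is a further mutation that can generate synergy without affecting its own control. Our allele has the eighteen repeats of native Spt5, so the four existing genotypes suffice.

Each culture will contribute one frequency. After confirming that the wild-type frequency is negligible, we will use the single-mutant means, a and b, to calculate a + b − ab for independence and max(a, b) for epistasis. We will report the double mutant's difference from each, with 95% intervals that include between-culture variation in all three mutants.

Agreement with epistasis alone will be taken as support for a common pathway. Agreement with independence alone, or an excess over it, will favor separate contributions, with the qualification that partial-function alleles can synergize within a pathway. Data compatible with both predictions will be reported as inconclusive.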